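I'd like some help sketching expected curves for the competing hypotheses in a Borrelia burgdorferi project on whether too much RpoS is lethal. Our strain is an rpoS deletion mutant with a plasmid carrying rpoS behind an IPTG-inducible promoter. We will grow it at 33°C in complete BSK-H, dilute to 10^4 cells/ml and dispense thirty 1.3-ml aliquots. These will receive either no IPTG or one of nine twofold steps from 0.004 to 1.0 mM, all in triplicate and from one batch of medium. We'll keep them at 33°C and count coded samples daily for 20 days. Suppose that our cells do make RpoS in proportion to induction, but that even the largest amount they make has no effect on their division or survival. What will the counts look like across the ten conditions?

Let's follow one spirochete. It lands in fresh BSK-H at its accustomed 33°C, perhaps pauses briefly, and resumes dividing. IPTG enters and RpoS rises with dose, but we have stipulated that this changes neither division nor survival.

Could IPTG itself hurt it? We would need appreciable slowing to separate the curves, and IPTG is an essentially unmetabolised inducer routinely tolerated by B. burgdorferi at 1 mM. That gives us no reason to draw a dose effect. Later our cell meets depleted, acidified medium, but cells in every tube meet it at the same time.

So we draw ten overlapping curves on a log axis. With a rough doubling time of 8 to 12 hours, we need about 13 doublings to go from 10^4 to 10^8 cells/ml. Chamber counts will be sparse and noisy for the first two days or so, then climb together and level off near 10^8 cells/ml at roughly days 5 to 8. Through day 20 we expect a shared plateau, probably with declining motile counts as the cultures age. Lag, slope, peak and decline show no ordering by IPTG dose.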